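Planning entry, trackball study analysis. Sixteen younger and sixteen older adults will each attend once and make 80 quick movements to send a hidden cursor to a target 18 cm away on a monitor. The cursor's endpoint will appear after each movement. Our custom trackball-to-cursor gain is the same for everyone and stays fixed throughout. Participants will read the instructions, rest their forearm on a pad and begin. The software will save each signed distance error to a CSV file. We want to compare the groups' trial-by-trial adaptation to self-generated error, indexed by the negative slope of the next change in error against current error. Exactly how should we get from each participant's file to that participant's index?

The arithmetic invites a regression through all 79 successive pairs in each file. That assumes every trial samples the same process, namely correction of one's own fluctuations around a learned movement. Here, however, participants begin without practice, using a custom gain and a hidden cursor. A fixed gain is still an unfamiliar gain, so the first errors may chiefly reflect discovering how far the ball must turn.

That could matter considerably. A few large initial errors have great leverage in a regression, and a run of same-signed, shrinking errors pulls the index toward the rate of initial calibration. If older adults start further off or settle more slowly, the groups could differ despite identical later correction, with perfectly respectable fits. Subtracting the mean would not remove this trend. What if one person settles by trial 10 and another only by trial 40? A common cutoff would either waste the first person's data or retain the second person's learning, and that residue could track age. Nothing in the design says how long settling takes, so each file must show it.

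Working backward from the end offers a criterion. Adding stable trials tends to make the mean error more precise, whereas reaching into the large early errors makes it less so. The most precise window therefore approximates the steady state, although the rule will return a window even for someone who never settled.

For each file, take the last ten signed errors and compute a robust mean with its 95% confidence interval. Extend backward one trial at a time through all 80, and keep the window with the narrowest interval. Within it, robustly regress error(n+1) minus error(n) on error(n), with an intercept, and negate the slope. Plot each window to check that it is flat, since learning may persist. Treat the result as an index, because independent noise alone gives about one.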